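Crystallographers naturally assume that a kinase phosphorylates the motif they supplied. In a fusion protein, it probably sometimes modifies the linker as well, which can then sit backwards in the binding groove and be mistaken for the motif. Any active preparation step may likewise create an impostor that a coarse readout accepts.

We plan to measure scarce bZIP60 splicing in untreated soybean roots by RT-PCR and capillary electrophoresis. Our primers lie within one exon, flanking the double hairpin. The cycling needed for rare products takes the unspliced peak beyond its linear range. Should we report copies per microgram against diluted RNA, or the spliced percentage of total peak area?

Here the polymerase replaces the kinase, and length is the coarse readout. Unspliced Arabidopsis bZIP60 can yield a small, reproducible spliced-size PCR peak, probably because of its hairpins. Suspect this in soybean, where it would inflate either measure. Saturation further inflates the percentage, so choose copies. Because we cannot redesign the template as one would a linker, measure its background as follows.

1. Amplify genomic DNA replicates alongside the samples, with matched unspliced input and identical conditions.
2. Process roughly 1 to 1,000 copies of transcribed spliced RNA like the samples, and fit the linear range.
3. Convert peaks to copies per microgram, allowing for dilution, and subtract the genomic signal on the same scale.
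4. Claim splicing only where the corrected value exceeds three standard deviations of the background.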